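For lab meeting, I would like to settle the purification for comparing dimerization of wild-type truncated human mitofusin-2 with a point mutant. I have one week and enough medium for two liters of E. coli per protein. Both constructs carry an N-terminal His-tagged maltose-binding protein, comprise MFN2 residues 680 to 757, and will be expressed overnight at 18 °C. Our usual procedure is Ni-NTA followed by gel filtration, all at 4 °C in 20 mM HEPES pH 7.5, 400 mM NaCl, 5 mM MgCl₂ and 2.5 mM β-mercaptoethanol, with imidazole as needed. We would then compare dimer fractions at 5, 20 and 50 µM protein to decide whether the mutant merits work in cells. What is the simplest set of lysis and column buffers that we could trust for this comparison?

The usual buffer is plausible, provided that it preserves reversible association without creating another kind of dimer. Residues 680 to 757 cover the C-terminal heptad repeat and exclude the membrane anchor, so detergent should be unnecessary. Maltose-binding protein is monomeric and aids solubility, and two liters should provide ample material. High salt could shift the affinity, but it generally preserves hydrophobic coiled-coil packing and discourages nonspecific association. Magnesium is dispensable because the GTPase domain is absent.

Oxidation is harder to dismiss. This segment includes cysteines 684 and 700, which could be exposed in the isolated fragment. β-Mercaptoethanol is a weak, volatile reductant that oxidizes over days, particularly with trace metal from a nickel column. Disulfide-linked dimers could therefore accumulate during concentration and storage, and gel filtration would not distinguish them from noncovalent dimers. Identical buffers would not necessarily cancel the error, since the preparations may differ in age, concentration or cysteine exposure. This is only a risk, but it affects the very quantity being compared. TCEP addresses it cheaply, resists air oxidation and is compatible with Ni-NTA.

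The recommended plan is one base buffer of 20 mM HEPES pH 7.5, 400 mM NaCl and 1 mM neutralized TCEP, used at 4 °C. It should contain 20 mM imidazole for lysis and washing, 250 mM for elution, and none for gel filtration or the comparison at 5, 20 and 50 µM. The one precaution is to block an aliquot of each measured sample with excess N-ethylmaleimide and run it on nonreducing SDS-PAGE, confirming that covalent dimer is negligible.

Both proteins should then run as monomers on that gel, while reversible dimer in solution should increase with concentration unless already saturated. Confidence is fairly high that these buffers will give a fair comparison, although whether this concentration range will separate mutant from wild type remains unknown.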